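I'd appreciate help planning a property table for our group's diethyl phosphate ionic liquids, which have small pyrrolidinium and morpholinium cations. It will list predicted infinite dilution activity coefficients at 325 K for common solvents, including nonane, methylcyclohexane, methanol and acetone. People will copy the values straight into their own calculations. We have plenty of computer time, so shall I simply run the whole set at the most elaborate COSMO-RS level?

No, choose by solute family. In these liquids, BP-TZVPD-FINE overpredicts alkanes like nonane about tenfold and cycloalkanes roughly fivefold. Begin with the cheapest level, BP-SVP-AM1, for hydrocarbons, where it is closest though somewhat low, and use FINE for methanol and acetone. Not every lab finds the same, so run these two and BP-TZVP against two or three measurements per family, using one mole-fraction convention throughout. Score them by the root mean square of ln(predicted/measured), and fill each family's rows from the level that scores lowest.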